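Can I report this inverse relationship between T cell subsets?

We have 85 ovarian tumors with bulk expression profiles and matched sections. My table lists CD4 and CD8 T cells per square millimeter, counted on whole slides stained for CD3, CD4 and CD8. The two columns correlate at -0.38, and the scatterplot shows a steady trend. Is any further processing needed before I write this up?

Go ahead and report it, with the scatterplot and a confidence interval. A correlation of -0.3 or below is suspect when both subsets are inferred from bulk expression by linear-scale least squares. There, a few extreme tumor genes can push shared signal toward one subset, so you would remove them and refit. Your numbers are direct counts of stained cells per area. The expression profiles never entered the calculation, so there is nothing to prune. After your usual staining checks, describe it as a moderate inverse association in this cohort.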